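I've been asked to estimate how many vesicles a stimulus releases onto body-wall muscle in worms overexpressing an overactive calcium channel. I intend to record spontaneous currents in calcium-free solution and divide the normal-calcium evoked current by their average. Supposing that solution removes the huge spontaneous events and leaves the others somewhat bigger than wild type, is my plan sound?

Dividing by the average mini assumes one vesicle each, which losing the huge events doesn't prove. Fly larval junctions overexpressing a gain-of-function channel can keep enlarged, possibly multivesicular minis without calcium, so I risk undercounting in worms. The check is unproven, but I'll lower calcium until most stimuli fail and find each genotype's first evoked amplitude peak above the failures. If the mutant's is normal and below its mean mini, I'll try it as my divisor. If it matches the minis, my plan stands. Without a clear peak, I'll report only amplitudes and failure rates.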